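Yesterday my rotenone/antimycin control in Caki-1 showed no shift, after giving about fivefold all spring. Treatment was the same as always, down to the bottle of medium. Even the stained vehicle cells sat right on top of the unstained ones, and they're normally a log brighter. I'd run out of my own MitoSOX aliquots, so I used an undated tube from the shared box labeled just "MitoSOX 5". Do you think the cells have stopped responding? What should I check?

I'd suspect the borrowed tube well before the cells. Unresponsive cells should still show their usual basal staining, and yours lost that too. The dye may have degraded, or "5" may mean a 5 µM working solution, which you'd have diluted to almost nothing if you took it for 5 mM stock.

Dissolve a fresh 50 µg vial in 13 µL of anhydrous DMSO to make 5 mM. Split one cell suspension and compare fresh and borrowed dye at your usual dilution, each with vehicle and rotenone/antimycin, plus an unstained tube. If only the fresh dye restores the baseline and shift, you have your answer.

If both look unstained, check the cytometer's laser, detector and voltage against a spring file, and run QC beads. You can compare yesterday's saved settings now, before using any cells. If the baseline returns but the shift doesn't, remake the inhibitors. Only after that would I thaw an earlier passage.

Don't count yesterday's run as a negative result. Freeze the new stock at -20 °C in dark, single-use aliquots, labeled with the date and units.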